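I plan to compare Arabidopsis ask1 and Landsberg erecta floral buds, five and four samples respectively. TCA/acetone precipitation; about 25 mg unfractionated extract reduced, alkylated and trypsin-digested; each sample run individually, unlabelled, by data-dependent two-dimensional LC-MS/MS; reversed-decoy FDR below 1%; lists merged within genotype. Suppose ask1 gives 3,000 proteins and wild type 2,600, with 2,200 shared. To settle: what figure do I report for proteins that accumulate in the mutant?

These lists give no figure for proteins that accumulate in the mutant. The 800 left after subtracting the shared proteins can be reported only as "detected only in ask1", alongside 400 detected only in wild type.

Could the wild-type runs simply have missed many of those 800? Yes, easily. Data-dependent acquisition fragments only some of the peptides present, so scarce proteins come and go between runs, and even repeat injections can differ by roughly a quarter of their identifications. The mutant also has five chances to detect each protein against four, which lengthens its merged list without any biological change. The 1% FDR controls false identifications and says nothing about absences. Meanwhile, proteins that really accumulate may sit among the 2,200 shared.

To get the figure, return to the individual runs, extract and normalise peptide intensities or spectral counts, and test five against four with multiple-testing correction. Report the number significantly higher in ask1. List proteins found consistently in ask1 but never in wild type as candidates for targeted measurement.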